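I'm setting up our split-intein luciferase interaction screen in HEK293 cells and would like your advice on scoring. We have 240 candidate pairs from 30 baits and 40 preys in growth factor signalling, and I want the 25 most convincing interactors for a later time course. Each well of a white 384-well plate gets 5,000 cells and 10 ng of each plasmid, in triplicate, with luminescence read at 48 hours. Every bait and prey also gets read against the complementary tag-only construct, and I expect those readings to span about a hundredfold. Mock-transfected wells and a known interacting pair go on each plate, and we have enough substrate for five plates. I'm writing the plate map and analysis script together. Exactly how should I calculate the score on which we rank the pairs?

With controls spanning a hundredfold, raw luminescence would largely rank abundant or sticky constructs. Dividing by mock or the positive pair only rescales a plate, and correcting for the bait alone leaves bright preys on top. I need both partners in the expected background.

My first thought is to divide by the larger control, or their sum. But chance encounters followed by irreversible splicing should scale roughly with the product of the partners' abundances, so two bright constructs could still pass as a convincing hit. Dividing by the product fixes that, yet could overcorrect if splicing saturates or the controls mostly reflect one fragment's own glow. Either mistake would replicate beautifully. What I have not measured is how tag-only readings translate into the signal from two real proteins that do not interact, and mismatched pairs from the existing plasmids would show me.

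Is there room? The 240 candidates and 70 tag-only controls occupy 310 wells. That leaves 60 for noncandidate pairs with no expected interaction, eight for mocks and six for the positive pair. Three such plates give the triplicates within the substrate budget, each carrying its own controls. I would choose the 60 to cover dim, bright and mixed combinations. A few may truly bind, which a robust fit tolerates. Candidate medians would be a worse baseline, since each bait averages only eight partners, all picked as plausible binders.

So, on each plate, I would take log2 of every reading, without subtracting mock, which would destabilize dim wells. Let y be a pair's value, and b and p its bait and prey tag-only values. Fit y = a + βb + γp by robust regression on the 60 noncandidate pairs only. Each candidate's plate score is y − (a + βb + γp), its log2 enrichment over expected background. Rank on the median of the three plate scores, and take the top 25 among those exceeding the noncandidates' 95th percentile on at least two plates, accepting fewer if necessary. I am confident in correcting for both partners, and fairly confident that this fit will capture the background well enough to choose the time course pairs.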